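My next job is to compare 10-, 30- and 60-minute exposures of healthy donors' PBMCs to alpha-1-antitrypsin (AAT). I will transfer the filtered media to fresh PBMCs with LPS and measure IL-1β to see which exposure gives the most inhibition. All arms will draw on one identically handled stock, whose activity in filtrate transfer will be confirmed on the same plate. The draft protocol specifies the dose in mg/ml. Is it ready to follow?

Dosing by mass becomes misleading when it is used to treat different preparations as equivalent. Native Zemaira yields filtrate that lowers LPS-induced IL-1β, while the same amount of Prolastin, recombinant AAT, affinity-purified AAT or oxidized Zemaira yields no detectable drop. I would worry if my arms differed in product or handling, or if I were assuming that an untested bottle was active.

Here they all share a stock, handled one way, with its activity confirmed within the run. Whatever makes a preparation active, each arm starts with the same amount of it. Protein concentration is therefore all I need for dosing.

1. I'll measure the concentration of the PBS-exchanged stock and calculate the volume needed for 4 mg/ml. At 40 mg/ml, for instance, that would be 100 µl per final millilitre.
2. I'll divide each donor's cells equally in serum-free RPMI and start the three exposures together. The standard 30-minute condition will serve as the activity confirmation.
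3. Each duration will have its own PBS-treated cells and its own AAT incubation without cells.
4. At each endpoint, I'll collect the supernatants and spin them through 3 kDa filters so that intact AAT cannot act on the recipients.
5. Fresh PBMCs will spend six hours in each filtrate with 1 µg/ml LPS, in replicate wells, before I measure secreted IL-1β.
6. After seeing that the standard condition inhibits and the cell-free filtrates don't, I'll calculate percent inhibition as 100 × (1 − treated/PBS control) and compare durations within donors.

Adding other products or matching thiols would contribute nothing to this timing question. I'll follow the draft and dose by protein concentration.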